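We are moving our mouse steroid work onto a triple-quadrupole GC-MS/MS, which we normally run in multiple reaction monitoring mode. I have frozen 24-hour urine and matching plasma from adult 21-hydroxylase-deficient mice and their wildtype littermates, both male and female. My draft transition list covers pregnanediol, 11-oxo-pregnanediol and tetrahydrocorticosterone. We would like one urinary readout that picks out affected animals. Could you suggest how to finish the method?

Build it around tetrahydroprogesterone with three additional hydroxyl groups, which distinguishes mutants in both sexes. The extra groups are tentatively placed at positions 6, 11 and 16.

Progesterone accumulates because adult mouse adrenals have no CYP17A1. Mice then hydroxylate it more heavily than human metabolism would predict, so your draft transitions could leave the informative peak unrecorded. Tetrahydrocorticosterone can support a result in females, but expect it to be undetectable even in healthy males.

1. Extract and hydrolyze the urine as usual, and prepare methyloxime-trimethylsilyl derivatives.
2. Acquire full scans first. Compare mutants with wildtypes of the same sex, keeping peaks that have no match in human libraries.
3. Search for an enriched compound consistent with C21H34O5, nominal mass 366. Derivatization adds 29 per ketone and 72 per hydroxyl, giving 366 + 29 + (4 × 72) = 683. Expect fragments at m/z 652 and 562, but confirm these calculated values on your instrument.
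4. Examine the entire spectrum and retention index. Tetrahydrocortisol shares the formula, so those ions do not prove identity.
5. Record product-ion spectra, and select quantifier and qualifier transitions from what you observe. Unless you have an authentic standard, call the identification tentative and the concentrations semiquantitative.
6. Derive separate male and female cutoffs from your colony. Test them on a fresh set of genotyped mice, and check that the calls agree with plasma progesterone.

You can keep the two simpler progesterone metabolites on the list, since they have not been shown to fail. Support for the hydroxylated marker is limited to one C57BL/6 line at one age, and its stereochemistry, diagnostic accuracy and response to treatment remain unsettled. Return to full scans whenever the age, strain or mutation changes.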